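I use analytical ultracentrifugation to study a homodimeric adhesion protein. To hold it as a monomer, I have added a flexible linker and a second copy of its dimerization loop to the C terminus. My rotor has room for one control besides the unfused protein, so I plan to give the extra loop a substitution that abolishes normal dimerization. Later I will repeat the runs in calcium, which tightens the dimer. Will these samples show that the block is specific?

A sedimentation profile of this fusion reflects competition with a loop held at very high local concentration, where even feeble binding counts. The fraction of monomers left open is 1/(1 + C/K), with C the loop's effective concentration and K its untethered dissociation constant. If C were 10 mM, a mutant with K of 1 mM would still cover about 90%. Your substitution damages both partners in the natural dimer, but the mutant loop meets an intact site, so your control could sediment as a monomer too.

Give that rotor position to a scrambled loop with the same composition and linker, with its contact residues out of register. Run all three proteins at equal concentrations. The block is specific if the native loop prevents dimerization and the scramble sediments like unfused protein, allowing for added mass. If the scramble interferes, try another and the linker alone.

Repeat all three in calcium, since whatever tightens the dimer may also tighten loop binding. Support for this design comes from one enzyme, so those runs are your check.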